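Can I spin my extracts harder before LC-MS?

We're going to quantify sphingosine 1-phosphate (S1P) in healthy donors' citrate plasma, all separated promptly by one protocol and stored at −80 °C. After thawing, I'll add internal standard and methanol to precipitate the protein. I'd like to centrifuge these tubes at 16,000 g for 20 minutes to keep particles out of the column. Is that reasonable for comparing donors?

Your readings come from two separations: one takes plasma off blood cells, and the other clears the methanol extract. The first is where spin choice can shift S1P. Long, hard spins of healthy citrate blood can give slightly higher values than moderate spins that remove most platelets, with results varying by lab.

Your plasma is all prepared alike, and the 16,000 g step merely pellets precipitated protein from an extract with no intact cells. Go ahead and spin every extract that way, inject the supernatants, and compare donors as usual.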